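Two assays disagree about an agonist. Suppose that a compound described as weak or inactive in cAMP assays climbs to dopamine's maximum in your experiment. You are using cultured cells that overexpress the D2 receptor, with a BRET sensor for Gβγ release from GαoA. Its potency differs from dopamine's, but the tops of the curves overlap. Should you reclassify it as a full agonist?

Run aripiprazole as a weak-agonist control before changing the classification. Take it and dopamine up to about 10 µM in your GαoA assay and in an arrestin recruitment assay, with identical read times. Add GRK2 to the arrestin transfection, or you may keep only about a third of the signal.

With overexpressed D2 receptors, very weak agonists can drive GαoA BRET to full height, probably because efficient coupling amplifies a small stimulus until the readout saturates. Even a compound reported inactive by cAMP can do this, so the disagreement need not indicate a bad stock. Findings differ from one lab to another, which makes your own control essential.

If aripiprazole levels off well below dopamine at GαoA, submaximal plateaus are usable, but your compound could still be a strong partial agonist. If aripiprazole also reaches the top, GαoA heights cannot rank efficacy. Nor does a full GαoA curve paired with a low arrestin curve establish bias. Record the compound as reaching this assay's maximum, and take its efficacy rank from arrestin recruitment.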